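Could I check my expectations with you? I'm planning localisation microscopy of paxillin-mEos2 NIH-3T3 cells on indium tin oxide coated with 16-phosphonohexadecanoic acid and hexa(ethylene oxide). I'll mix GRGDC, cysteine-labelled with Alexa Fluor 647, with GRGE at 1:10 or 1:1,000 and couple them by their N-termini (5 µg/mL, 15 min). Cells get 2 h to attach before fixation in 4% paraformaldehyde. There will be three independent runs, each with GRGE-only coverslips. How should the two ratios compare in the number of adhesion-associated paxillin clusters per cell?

The ethylene oxide layer resists protein adsorption and GRGE binds integrins poorly, so adhesion should depend mainly on RGD. Going from 1:10 to 1:1,000 cuts its density roughly a hundredfold and widens its spacing about tenfold, making integrin clustering and spreading harder. Could the cells lay down enough fibronectin to hide that difference? It's unlikely in two hours on a protein-resistant surface, and your GRGE-only coverslips would reveal it. Those should hold only a few rounded cells.

I'd expect clearly more adhesion-associated paxillin clusters per cell at 1:10, with fewer clusters and less spreading at 1:1,000, though the difference should be much smaller than a hundredfold.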